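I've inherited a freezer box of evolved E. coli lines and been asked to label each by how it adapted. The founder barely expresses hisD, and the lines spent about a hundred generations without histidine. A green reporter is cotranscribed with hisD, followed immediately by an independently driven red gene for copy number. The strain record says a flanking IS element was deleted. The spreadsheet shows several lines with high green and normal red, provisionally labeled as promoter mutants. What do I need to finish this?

High green with normal red can arise when each hisD copy is expressed more, or when hisD and its reporter multiply without the red gene. Histidine starvation gives cells no reason to copy red. Losing the IS element only removes the commonest duplications, and the rest may still beat a handful of useful substitutions. Once formed, they provide their own homology for expansion. So these labels need a direct hisD count.

I'll streak each line, take bright and founder-like colonies, and avoid long growth with histidine, which would let arrays shrink. I need qPCR for hisD and a faraway single-copy gene, both close to 100% efficient. Taking ΔCt as hisD minus reference, copies equal 2^(founder ΔCt − clone ΔCt). Founder replicates will show what one copy looks like.

I'll also sequence those clones' promoters and divide their background-corrected green fold increase, read in nonselective medium, by copies. An amplified clone scoring about one needs no further explanation, whereas a much higher score suggests a mutation too. Single-copy clones with unchanged promoters stay unlabeled. Reconstruction and junction sequencing will confirm my calls.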